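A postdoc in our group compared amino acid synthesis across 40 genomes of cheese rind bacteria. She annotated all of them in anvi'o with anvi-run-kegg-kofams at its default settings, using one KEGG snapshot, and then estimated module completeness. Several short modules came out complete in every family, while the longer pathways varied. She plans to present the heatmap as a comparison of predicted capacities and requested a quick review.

Her analysis can go ahead as it stands. Short modules that are complete everywhere deserve suspicion when the annotator accepts any match to KOfam profiles without a bit score threshold, as MicrobeAnnotator v2.05 does. In that case a meaningless hit can fill a module, and the affected KEGG Orthologs have to be removed or rescored before completeness is calculated.

She used anvi'o with its defaults, however, and those skip the thresholdless profiles. Such calls never entered her lists, so there is nothing to strip out. Anvi'o also already recovers homologs that fall somewhat below an existing threshold, provided that all of a protein's qualifying hits name the same ortholog. She needs no separate recovery pass, and widely shared steps in amino acid synthesis are biologically unsurprising.

She should make the heatmap from her current table and record the software version, database snapshot and settings, including the bit score fraction her version used. Describing the results as predicted capacities is appropriate, because a complete module shows that the genes appear to be present without establishing that they are active on the rind.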